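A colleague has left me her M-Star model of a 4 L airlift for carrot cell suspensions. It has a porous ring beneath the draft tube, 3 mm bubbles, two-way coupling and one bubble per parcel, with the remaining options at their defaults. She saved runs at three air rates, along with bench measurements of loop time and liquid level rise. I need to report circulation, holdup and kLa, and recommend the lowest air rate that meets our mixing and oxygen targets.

Since gas alone moves this liquid, I first want to know whether all the bubble force reaches it. A parcel of N bubbles applies N^n times the force of one, where n is the third-law coupling exponent. With the 0.5 that M-Star has used by default, parcels of a few dozen lose around half the circulation, while longer gas retention keeps kLa looking normal.

Here N is 1, and one raised to any power is one. Every bubble already delivers its full force, so I can use the runs as they stand.

Does any of the usual parcel work remain? I would normally begin by setting n to 1, but that would change nothing. Next I would pick the smallest affordable parcel, which she has done. I would then compare velocity, holdup and kLa separately with individual tracking, but these runs are that reference. Backing off to about 0.9 is for large parcels that concentrate too much force in single cells of industrial models, so I only need my routine look at the free surface and for gas fractions above one. Fitting U = U₁N^β across parcel sizes would give a rough estimate of the individual-bubble velocity, U₁, which I already have directly.

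Validation still applies, as it does to any model, and tracking bubbles singly does not guarantee that real swarm effects are captured. Her bench measurements give me the check I need.

I will discard the start-up period of each run, confirm that the averages have settled, and extract downcomer velocity, holdup and kLa. I will compare the simulated loop times with the measured ones, and the holdup with the value from level rise. If they agree within the accuracy we need, I will recommend the lowest air rate that meets both targets, leaving the coupling settings as she had them.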